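Can a signal appear exactly where predicted and belong to something else? Researchers seeking DNA that cuts itself watch for a faster band on a gel. Carried-over salt lets certain uncut strands fold tightly and reach that same position. The band can strengthen over successive rounds of selection without any catalysis.

Beer analysts face a comparable trap. A marker of fungal infection in malt weighs the same as a familiar plant compound, coumaroylserotonin, but carries an oxygen in a different place. A diagnostic fragment distinguishes them. In neither case does one coordinate establish identity.

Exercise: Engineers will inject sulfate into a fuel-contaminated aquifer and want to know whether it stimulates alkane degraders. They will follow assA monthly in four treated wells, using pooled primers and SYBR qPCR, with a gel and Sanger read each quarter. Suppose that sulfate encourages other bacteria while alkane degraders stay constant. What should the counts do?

Solution: A flat line is assured only if the signal belongs to the target alone, and in a mixture, species of equal size are tallied as one. Other bacteria may supply genes that these primers amplify. Their products could join the band as folded DNA does, while differing internally as the beer compounds do. Counts could therefore rise, falsely crediting the treatment, though the amount cannot be predicted.

The quarterly checks can succeed while most distinct sequences remain unidentifiable as assA, so the engineers should allow that every count may be inflated. They should follow uncontaminated wells too, and deep-sequence background, low and high products, covering dates before and after injection. Multiplying counts by the proportion of target reads is no validated correction, but a rise should survive it and clear background before being attributed to assA.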